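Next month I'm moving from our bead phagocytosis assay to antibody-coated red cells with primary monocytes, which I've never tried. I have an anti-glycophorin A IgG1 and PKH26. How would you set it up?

I'd start with a one-donor titration.

1. Wash fresh group O red cells in protein-free buffer. Label with 2 µM PKH26 in Diluent C for three minutes, stop with serum and wash three times.
2. Opsonize for 30 minutes at 37°C with 0.001 to 3 µg/mL antibody, then wash. Check microscopically, because anti-glycophorin A can agglutinate cells, and use doses below clumping.
3. Mix 100,000 negatively selected monocytes with a million red cells in RPMI with 10% heat-inactivated FBS. Spin briefly and incubate for an hour at 37°C.
4. Lyse uningested red cells with ammonium chloride, stain for CD14 and viability, and measure PKH26-positive monocytes.

Include monocytes alone, unopsonized cells, isotype and an opsonized sample on ice. If that last control is positive, suspect incomplete lysis or attached ghosts.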